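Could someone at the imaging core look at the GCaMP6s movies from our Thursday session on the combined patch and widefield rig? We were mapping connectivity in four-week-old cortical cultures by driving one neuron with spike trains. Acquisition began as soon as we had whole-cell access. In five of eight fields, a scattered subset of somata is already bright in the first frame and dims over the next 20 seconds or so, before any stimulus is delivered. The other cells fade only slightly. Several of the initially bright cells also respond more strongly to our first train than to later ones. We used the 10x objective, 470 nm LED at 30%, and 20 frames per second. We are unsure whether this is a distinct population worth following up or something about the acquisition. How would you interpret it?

My best bet is that you're watching the tail of a calcium wave triggered mechanically by your approach and seal. It spreads to scattered neighbors, apparently through gap junctions, and leaves them more excitable for minutes. That could boost their first response, although synaptic depression could weaken later ones. Expelled potassium-rich internal may also contribute. Bleaching would be more uniform, and I wouldn't call them a distinct population yet.

- In Thursday's movies, check whether bright cells or their processes lie near the pipette track, suggesting direct outflow, and treat their first-train connections as provisional.
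- Next time, image before and throughout the approach. Brightening on approach, even with bath solution in the pipette, implicates mechanical stimulation, while synchronous flashes beforehand suggest spontaneous bursts. Fading that recurs after each dark interval implicates illumination, so lower the LED power.
- For mapping, use minimal positive pressure with perfusion running, wait ten minutes (at least five) after the latest seal or failed attempt, and space trains 30 seconds apart.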